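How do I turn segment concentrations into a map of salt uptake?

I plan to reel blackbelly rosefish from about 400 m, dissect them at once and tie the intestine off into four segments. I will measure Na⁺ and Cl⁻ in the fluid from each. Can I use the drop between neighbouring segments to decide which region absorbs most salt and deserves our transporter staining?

Not from those fish alone. Freshly landed rosefish carry over three times as much anterior Na⁺ as lab-recovered ones. Their Na⁺ and Cl⁻ fall along the intestine, while recovered fish show no detectable gradient. Seawater probably gets in during capture, though that is unproven. Either this or normal absorption could give you a slope, so the slope demonstrates neither.

Hold some fish at 6°C with daily water changes, sampling over several weeks until concentrations level off. That estimates the resting profile.

Then divide recovered, equally fasted fish into two groups, both in seawater containing a non-absorbed tracer. Sample one at rest and the other immediately after a tow matching the duration and warming of your ascent.

Extra tracer with higher Na⁺ and lower Mg²⁺ in towed fish means you should treat deck profiles as affected by capture and use the recovered baseline. If towing does nothing, feeding, pressure and decompression remain candidates, so present both profiles without calling either the wild one. For now, stain all four regions.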